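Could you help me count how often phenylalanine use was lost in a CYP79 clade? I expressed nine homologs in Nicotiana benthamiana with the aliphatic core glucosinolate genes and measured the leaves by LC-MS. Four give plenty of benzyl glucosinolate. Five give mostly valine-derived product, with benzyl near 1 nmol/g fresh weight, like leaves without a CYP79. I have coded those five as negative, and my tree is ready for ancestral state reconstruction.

Recode those five as unknown first. The host's benzyl background can vanish when an active CYP79 is present, so a signal matching your control could come entirely from the enzyme. Your zeros could create losses that never happened.

1. Reinfiltrate with a no-CYP79 control and a comparably active enzyme that does not use phenylalanine, such as CYP79D2. Match downstream genes and strain doses.
2. Tabulate every product unsubtracted, beside both controls and detection limits.
3. Score a significant excess over the no-CYP79 mean as positive. If CYP79D2 abolishes benzyl while a productive homolog retains it, suspect weak activity, and test for oxime formation in microsomes given phenylalanine alone.
4. Repeat with the aromatic core genes before coding any absence, because profiles depend on the partner pathway.

Do not subtract CYP79D2 instead. Evidence for suppression is thin, and weaker enzymes may suppress less.

Then reconstruct with the unresolved tips coded each way, and claim only the losses that survive. These concern what the enzymes accept in this host, which may differ from their native roles.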